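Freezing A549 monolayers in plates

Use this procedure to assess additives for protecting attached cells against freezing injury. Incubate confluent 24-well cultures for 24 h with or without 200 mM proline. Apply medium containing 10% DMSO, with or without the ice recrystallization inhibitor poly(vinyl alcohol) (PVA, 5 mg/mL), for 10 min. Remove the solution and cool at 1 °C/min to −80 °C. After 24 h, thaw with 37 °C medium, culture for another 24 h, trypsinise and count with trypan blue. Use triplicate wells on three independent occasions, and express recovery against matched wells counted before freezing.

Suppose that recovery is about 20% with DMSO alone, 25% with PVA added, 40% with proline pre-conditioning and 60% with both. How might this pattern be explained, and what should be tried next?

Vitrification would require roughly 40–50% cryoprotectant and fast cooling. With 10% DMSO at 1 °C/min, the residual film freezes, so these recoveries reflect survival in ice.

PVA adds 5 percentage points alone but 20 after proline, giving 60% where simple addition predicts 45%. Proline probably accumulates as a compatible osmolyte and prepares cells for dehydration, while PVA limits extracellular ice growth during thawing. Restraining ice would then rescue more cells once osmotic injury is reduced.

The likeliest explanation is therefore complementary, possibly synergistic, protection. Next, vary both concentrations and test the interaction across independent runs, substituting an equiosmolar solute for proline and non-inhibiting poly(ethylene glycol) for PVA to check each mechanism.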